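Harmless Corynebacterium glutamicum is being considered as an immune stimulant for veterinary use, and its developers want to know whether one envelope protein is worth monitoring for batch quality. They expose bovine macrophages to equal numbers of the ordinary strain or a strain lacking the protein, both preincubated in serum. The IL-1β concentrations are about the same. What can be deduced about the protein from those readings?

Let N be the number of bacteria added and u the fraction ingested, so the internal load is L = uN. As a simple model, write release as R = E + f(L), where E is release that needs no ingestion.

If f(L) = aL, with a the activity per bacterium, then R = E + auN. Fixing N leaves three unknowns. Should serum coating triple the mutant's relative uptake while the deletion cuts a to a third, R stays unchanged. Yet R also stays similar if a shared E dominates. Coating can additionally suppress signaling, so each strain needs testing with and without it.

To obtain L, allow 30 minutes of ingestion, kill external bacteria for an hour with antibiotics effective against both strains, then wash, lyse, and plate. Confirm by inside/outside staining, and follow survival alongside IL-1β.

Dividing R by L recovers a only if E is negligible and f is linear. Instead, estimate E using cytochalasin D, verifying the block in both strains, or adjust N until their loads match. Given greater mutant uptake, reduced release under the block or a deficit at matched L supports masking.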